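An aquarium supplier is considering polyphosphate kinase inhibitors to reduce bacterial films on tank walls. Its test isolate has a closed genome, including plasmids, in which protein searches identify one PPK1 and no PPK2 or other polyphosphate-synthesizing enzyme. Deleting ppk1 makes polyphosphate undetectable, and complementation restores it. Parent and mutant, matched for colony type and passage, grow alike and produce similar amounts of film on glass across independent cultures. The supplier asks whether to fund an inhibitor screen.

**1. When can a knockout remove most of a product and still give a misleading verdict on the target?**

This can happen when another enzyme performs the same reaction. A paralog may add little to the measured pool while controlling the behavior of interest. In Acinetobacter baumannii, losing PPK1B reduces polyphosphate without reducing biofilm, and losing PPK1A has the opposite effect. A conclusion based on PPK1B alone would miss what an inhibitor of both could do. Duplicate PPK1s appear rare, and results vary among laboratories, so check the gene inventory of your own organism before assuming this pattern.

**2. Does that concern apply to the aquarium isolate?**

It does not. The protein searches found a single enzyme for the reaction, and the genome is closed, so there are no assembly gaps in which another copy might sit. The deletion therefore removes everything that a selective PPK inhibitor would be intended to block. There is no paralog panel to build or combined mutant to make, and the ordinary interpretation is appropriate.

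**3. How should the supplier reach its decision?**

First, confirm that the deletion worked. The loss of polyphosphate and its return on complementation establish this.

Second, confirm that the comparison is fair. Growth, colony type and passage history already match.

Third, subtract the blanks and average replicate wells within each independent culture. Calculate mean mutant film minus mean parent film, with a 95% confidence interval, using Welch's method for unpaired cultures.

Fourth, compare that interval with the smallest reduction worth paying for. If the interval excludes such a reduction, decline the screen. If it is too wide to tell, add cultures to the same comparison.

Finally, limit the conclusion to what was tested. With adequate precision, PPK1 is an unpromising target for this isolate's film on glass under these conditions, and the money can go to another candidate.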